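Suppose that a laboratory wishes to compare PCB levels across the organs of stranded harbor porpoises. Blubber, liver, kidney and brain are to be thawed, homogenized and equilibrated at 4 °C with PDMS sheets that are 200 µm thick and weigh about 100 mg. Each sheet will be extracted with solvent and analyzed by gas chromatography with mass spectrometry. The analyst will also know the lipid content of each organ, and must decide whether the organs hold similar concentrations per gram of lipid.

An exposed sheet contains PCBs dissolved in the polymer and PCBs carried in by absorbed lipid. Dividing the total by sheet mass therefore overstates the polymer concentration. Weight gains average about 1%, with wide scatter, and tissue lipid content predicts them poorly. Brain is fattier than kidney, yet sheets gain about half as much in it. The gain must be measured.

1. Weigh each clean, dry sheet on a microbalance to obtain m. A sheet of this size may gain only 0.3 mg.
2. Use enough homogenate to hold depletion below 5%. One suitable procedure leaves sheets undisturbed in blubber for 48 hours, or 72 for lean blubber. In the other organs, they are repositioned eight to ten times a day for seven to nine days.
3. Wipe, briefly rinse with water, dry and reweigh each sheet. Its fractional gain, f, is the increase divided by m.
4. With triplicate sheets and blanks for each organ, verify that the gain exceeds weighing noise and corresponds to the blank-subtracted lipid extractable from the sheets.
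5. Compute the polymer concentration, C = A / [m(1 + Kf)], from the blank-corrected analyte amount, A, and the lipid/PDMS partition coefficient, K. Compound-specific coefficients are preferred, and 23 is an approximate substitute for PCBs.
6. Report K × C as the lipid-based concentration.

When the whole gain is equilibrated lipid and K is 23, each 1% gained raises an uncorrected result by 23%, and treating kidney and brain alike raises their ratio by roughly 7%. A pooled gain is adequate only where differences in Kf are small beside the contrast being sought.

Using each sheet's own gain is a reasonable first choice rather than an assured improvement on averaging. For these porpoises, begin with individual gains once the checks are satisfied, and change to organ means if weighing noise dominates.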